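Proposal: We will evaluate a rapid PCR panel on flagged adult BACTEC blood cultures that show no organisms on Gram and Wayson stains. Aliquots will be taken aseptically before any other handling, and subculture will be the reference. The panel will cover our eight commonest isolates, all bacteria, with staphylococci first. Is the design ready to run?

Review: Contamination from staining is no concern, since aliquots come first. My concern is that eligibility rests on two tests that can fail together, which concentrates whatever both overlook. Evolutionary biologists meet this when alternative reconstructions of an ancestral protein all misdate a mutation because they draw on the same sparse sequences. Your smears both require cells visible in a drop, and a panel chosen by prevalence will omit the likeliest group escaping them.

Expect about half the isolates to be yeasts, mostly Candida albicans, although that estimate comes from one centre. Wayson recovers most missed Gram-negative bacteria but only around a fifth of missed yeasts. Please add Candida targets. Then use a year's records to calculate, for each group, the fraction missed by Gram and the fraction still missed after Wayson, and choose the remaining targets by their share of double misses.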